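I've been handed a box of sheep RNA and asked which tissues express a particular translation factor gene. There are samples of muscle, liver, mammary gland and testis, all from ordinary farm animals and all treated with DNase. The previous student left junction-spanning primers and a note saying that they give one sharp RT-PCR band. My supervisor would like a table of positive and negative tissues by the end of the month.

What else could make that band? Mammalian genomes hold retrocopies, made from spliced messages, so they have the very junctions these primers recognize. A transcribed copy would pass the no-RT control and match the expected size. It could give a band even in an animal with the real gene knocked out, so I can't score tissues on size.

My first job is to search the sheep genome with the spliced mRNA for intronless matches, including within introns. I'll try other breeds' assemblies too. A copy's absence from expression databases won't persuade me that it is silent.

If copies fit the primers, I'll align them with the parent and find an enzyme that cuts only the parental amplicon. A tissue then counts as positive when its RT-dependent product yields the predicted fragments. I'll digest pure parental product alongside and sequence several clones to identify anything resistant.

I shouldn't turn uncut intensity into copy abundance, since this is endpoint PCR and heteroduplexes also resist cutting. I don't know how often copies interfere in sheep, so I'll check this gene directly.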